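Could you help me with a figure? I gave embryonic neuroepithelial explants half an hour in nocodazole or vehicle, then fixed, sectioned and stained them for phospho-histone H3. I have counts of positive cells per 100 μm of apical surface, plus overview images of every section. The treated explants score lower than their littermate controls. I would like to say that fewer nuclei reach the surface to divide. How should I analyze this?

Mitoses per unit length fall whenever the surface lengthens, even if every mitotic cell remains. Without microtubules, progenitors shorten and widen. In cerebral wall, expect brief nocodazole treatment to thin the tissue and lengthen its apical surface about 1.2–1.3-fold, which alone removes roughly 20% of the density.

I would proceed as follows.

1. In your overview images, trace the apical curve between matched anatomical landmarks.
2. Divide treated length by littermate control length to obtain the expansion factor, s.
3. Multiply each treated density by s before comparing groups. Report raw density, s and corrected density, including the uncertainty in s.
4. Look for wall thinning, and examine ZO-1 outlines en face if you have spare tissue. If mean endfoot area grows by about s², indicating equal spreading in both directions, use s² for sections of fixed thickness.

Findings differ among labs, so rely on your own measured factor. Any remaining deficit would fit impaired migration, but nocodazole can also delay mitotic exit, so you would need live tracking to quantify failed arrivals.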